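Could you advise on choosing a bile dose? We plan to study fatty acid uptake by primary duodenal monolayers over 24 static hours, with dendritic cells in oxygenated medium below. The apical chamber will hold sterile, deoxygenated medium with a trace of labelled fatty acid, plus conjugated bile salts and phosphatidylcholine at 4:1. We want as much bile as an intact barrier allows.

With any tolerance test, I ask whether it leaves out something that would protect the cells in the real experiment. In similar cultures containing commensals, it can: bile and bacteria may each destroy a barrier that survives the pair, so bile-only wells can reject a good dose.

That error needs bacteria in the final culture, and yours is sterile. Damage in bile-only wells is damage your experiment would suffer.

Run an ordinary series, say 0, 0.5, 1, 2 and 4 mM, in your intended medium and oxygen conditions. Measure live/dead staining and Lucifer Yellow permeability, and take the highest dose that matches the bile-free wells.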